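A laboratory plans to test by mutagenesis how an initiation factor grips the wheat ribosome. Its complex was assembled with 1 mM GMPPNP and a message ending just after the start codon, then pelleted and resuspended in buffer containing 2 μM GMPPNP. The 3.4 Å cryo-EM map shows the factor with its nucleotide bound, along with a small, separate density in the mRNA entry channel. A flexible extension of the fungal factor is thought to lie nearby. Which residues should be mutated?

Before choosing mutations, establish whether the density belongs to the factor at all. The first candidate is GMPPNP left from assembly. Reasoning from the final buffer and the homolog would miss it, and could produce mutants aimed at a contact that does not exist.

1. List each reagent at its peak concentration. Estimate what remains as C ≈ C_buffer + f × C_assembly, where f is the fraction of the final volume carried over. If f were 0.03, the nominal 2 μM would be 32 μM. The occupancy expression C/(C + Kd) cannot exclude binding, because it requires equilibrium and a known affinity.

2. Find the sites that the design leaves empty. The short message exposes stacking surfaces and basic residues in the entry channel, and these can hold a free nucleotide.

3. Size the density against a nucleotide elsewhere in the map. A nucleoside triphosphate is about 0.5 kDa, whereas a 70-residue domain is about 8 kDa and should show secondary structure. For domain-sized density, or density joined to a chain, test protein or RNA first.

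4. If it is isolated and nucleotide-sized, fit GMPPNP first, although the factor already holds a copy. Look for a flat, stacked base and phosphates beside basic residues or magnesium. Compare other additives and ions, refining against one half-map and validating against the other.

5. Check that the fungal extension itself is conserved in wheat. A similar core does not establish this.

6. Compare related maps at matched resolution. The density should require both the reagent and a vacant channel. Omitting or replacing GMPPNP is the direct test, and it matters because the evidence for such retention is slight.

7. If the fit holds, report density consistent with GMPPNP, probably from reconstitution at 1 mM. Leave it unmodeled if it is ambiguous.

Neither of those outcomes supports a mechanism or identifies any factor residue to mutate.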